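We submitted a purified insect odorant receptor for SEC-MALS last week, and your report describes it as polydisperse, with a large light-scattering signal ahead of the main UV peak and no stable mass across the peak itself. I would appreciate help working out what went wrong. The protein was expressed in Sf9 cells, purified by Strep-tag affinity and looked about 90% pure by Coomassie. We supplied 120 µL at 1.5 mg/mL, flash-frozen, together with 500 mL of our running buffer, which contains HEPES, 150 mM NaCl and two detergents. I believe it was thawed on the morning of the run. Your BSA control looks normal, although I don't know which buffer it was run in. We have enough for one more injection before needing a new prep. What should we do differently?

The likeliest cause is some aggregation during freezing, thawing or concentration. Large particles scatter so strongly that a trace can tail into the main peak and distort its mass, and Coomassie would not reveal them. If the early signal has little UV beneath it and the main UV peak is symmetrical, most of your receptor may be fine.

The next possibility is detergent mismatch. Spin concentrators often retain micelles, and two detergents can concentrate unequally, disturbing both scattering and refractive index near the protein. The third is particles from the buffer or our column, which can shed when first exposed to detergent. Normal BSA only argues against that if it was run in your buffer, which we should confirm from the run record.

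Before using your last aliquot, we should equilibrate overnight in fresh, 0.1 µm filtered buffer, then inject buffer alone, buffer with extra detergent, and BSA. An early peak in the blank implicates the buffer or system, while the detergent injection shows whether free micelles overlap your receptor. Clean controls would point to the sample.

If the remainder is frozen, keep it so until those checks pass. Then thaw it quickly, spin at 100,000 g for 20 minutes at 4°C, and inject the supernatant promptly without reconcentrating. Check A280 before and after, and if it falls below roughly 0.5 mg/mL, a new prep is the better bet. We should collect fractions for a gel.

Please also send the sequence, detergent names and concentrations, and any earlier SEC trace. Separating protein from detergent mass requires conjugate analysis with an extinction coefficient and the mixture's dn/dc, and remains approximate with two detergents.

If the mass still slopes, the receptor probably occupies several oligomeric states. For the next prep, add preparative SEC, ideally in one mild detergent such as GDN, and bring the peak fraction unfrozen within a day. If this receptor normally partners with Orco, consider coexpressing them.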